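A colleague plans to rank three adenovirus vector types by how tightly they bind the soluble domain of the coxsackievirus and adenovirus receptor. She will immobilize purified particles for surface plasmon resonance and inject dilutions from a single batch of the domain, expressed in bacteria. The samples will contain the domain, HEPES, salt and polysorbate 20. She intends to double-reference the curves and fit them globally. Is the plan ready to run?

Yes, it is. Sharing one batch across adenovirus types would deserve a closer look if the injected protein were plasma-derived factor X. That material can contain traces of protease activity and can upset the curves on some types, which is the reason for comparing inhibitor-treated and mock-treated portions of it. Her analyte is a bacterially expressed receptor domain in defined buffer, so neither factor X nor any other plasma protein enters the experiment. No factor Xa inhibitor is called for. She should run the series as planned and report constants wherever the model fits.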